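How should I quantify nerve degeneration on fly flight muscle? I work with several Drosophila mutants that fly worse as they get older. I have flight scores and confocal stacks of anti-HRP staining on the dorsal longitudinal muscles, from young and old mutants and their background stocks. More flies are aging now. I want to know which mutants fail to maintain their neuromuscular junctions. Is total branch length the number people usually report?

Anti-HRP stains neuronal membrane whether or not that membrane still bears intact synapses. In aging mutants that fly poorly, the arbor often lengthens or holds steady while its synapses deteriorate, so a search for shorter branches could miss all your affected lines.

Report the share of boutons that keep their synaptic proteins. Stain your next young and old flies for HRP, presynaptic Synapsin and postsynaptic dPak, and image one region of the same fiber to a constant depth. Mark boutons with only HRP displayed, because picking them by Synapsin skips the ones that have lost it. Fix a threshold for each marker from young controls, then calculate 100 × positive boutons / all boutons.

Test the genotype-by-age interaction for each mutant against its own background. A steeper marker decline in the mutant supports a maintenance defect, even in a growing arbor. Compare it with your flight scores, since marker loss alone does not prove functional failure.

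Keep length as a secondary, two-sided test. Its direction depends on background and perturbation, and the evidence is limited, so pilot your own stocks.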